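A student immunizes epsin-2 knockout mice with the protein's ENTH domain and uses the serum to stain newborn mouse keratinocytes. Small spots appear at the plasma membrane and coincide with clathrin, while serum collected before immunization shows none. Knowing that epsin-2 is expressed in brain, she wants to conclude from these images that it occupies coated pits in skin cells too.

Consider what makes a spot bright. Epsin-2 at abundance T contributes kT, where k is signal per molecule. Epsin-1 at abundance P contributes krP, where r is its relative reactivity. Assuming these add linearly, the target's share is

kT/(kT + krP) = T/(T + rP).

Self-tolerance does not guarantee r = 0, because knockout hosts can respond to paralogs they express. Pre-immune serum cannot measure r, and clathrin overlap fits either term. As T approaches zero, any positive rP supplies the entire signal.

Each unknown therefore needs a measurement. Estimate T and P by blotting these keratinocytes beside brain for every epsin, bracketing 25 µg of lysate with purified standards, initially about 2–8 ng. Test r in tissue expressing both proteins: a band retained without epsin-2, reduced in epsin-1 heterozygotes and absent without epsin-1 shows cross-reaction.

Fixation may change r, so also stain wild-type and both knockout keratinocytes identically. Whatever remains at T = 0 is not epsin-2. Lower r by adsorbing against epsin-1 and revalidating, or raise T by changing cells. Pending those checks, she can claim only coated-pit labeling.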